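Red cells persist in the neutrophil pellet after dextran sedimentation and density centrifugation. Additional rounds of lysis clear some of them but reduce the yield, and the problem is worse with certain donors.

My best bet is that too many red cells are getting through the dextran step, so I'd improve that before adding more lysis. Sedimentation depends on rouleaux formation, which varies with each donor's fibrinogen and haematocrit. Use fresh dextran of about 500 kDa, mixing 3% in saline 1:1 with blood, and stand the tube upright at room temperature for 20 to 30 minutes. Give slow donors up to 45 minutes, remove any bloody foam, and leave the last few millimetres above the interface behind.

The next possibility is inefficient lysis, usually from a poorly dispersed pellet or leftover buffer. Aspirate thoroughly, flick the pellet loose, and add 10 to 20 mL of cold 0.2% NaCl for 30 seconds, followed by an equal volume of 1.6% NaCl. Spin at 250 to 300 g for 5 minutes and stop at two rounds.

Some donors also have red cells that resist hypotonic lysis, as happens with thalassaemia trait or iron deficiency. For them, try ten volumes of fresh ammonium chloride lysis buffer for about 5 minutes at room temperature, then wash promptly in calcium- and magnesium-free buffer.

To tell these apart, look at the upper layer after dextran. If it is distinctly red with a blurred boundary, sedimentation is the problem. If it is straw coloured, split the final pellet between the two lysis methods and compare red cell carryover and viable yield. Success with both points to your earlier mixing or volumes, while success with ammonium chloride alone suggests resistant cells.

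For donors who remain difficult, use immunomagnetic negative selection directly from whole blood, which costs more but usually avoids lysis. You may not need a white pellet, though. For flow cytometry, you can exclude red cells with CD45 or CD235a, and a faint pink tinge does less harm than a third lysis. Removal matters more for oxidant assays, where haemoglobin and catalase interfere.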